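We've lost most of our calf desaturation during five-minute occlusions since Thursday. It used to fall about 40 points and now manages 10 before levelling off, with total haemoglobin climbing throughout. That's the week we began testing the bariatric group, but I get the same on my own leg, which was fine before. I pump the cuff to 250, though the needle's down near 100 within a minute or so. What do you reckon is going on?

Your cuff system is almost certainly leaking. At 100 mmHg it blocks the veins but lets arterial blood in, so total haemoglobin climbs and saturation levels off early. Larger legs may have strained a seam, connector or the Velcro.

Wrap the cuff around a rigid cylinder, pump to 250 and clamp the tubing near the bulb, leaving the gauge connected to the cuff.

1. If pressure still falls, the leak is in the bladder, tubing or connectors. Find it with soapy water, then replace the part or trim and reseat the tube.
2. If it holds only when clamped, replace the bulb and release valve.
3. If the wrap creeps open, here or on a leg, the Velcro has gone and you need a new cuff.

If you can't find the fault, swap the whole assembly. It should lose no more than a few mmHg a minute. Then retest your own leg, looking for the 40 point fall with roughly flat total haemoglobin.

For the bariatric group, get a wide, contoured thigh cuff and confirm with Doppler that the ankle pulse disappears. Expect smaller falls even with a good occlusion, because fat dilutes the muscle signal, so record its thickness at the probe. Repeat or exclude the occlusions since Thursday, including their reperfusion measures.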